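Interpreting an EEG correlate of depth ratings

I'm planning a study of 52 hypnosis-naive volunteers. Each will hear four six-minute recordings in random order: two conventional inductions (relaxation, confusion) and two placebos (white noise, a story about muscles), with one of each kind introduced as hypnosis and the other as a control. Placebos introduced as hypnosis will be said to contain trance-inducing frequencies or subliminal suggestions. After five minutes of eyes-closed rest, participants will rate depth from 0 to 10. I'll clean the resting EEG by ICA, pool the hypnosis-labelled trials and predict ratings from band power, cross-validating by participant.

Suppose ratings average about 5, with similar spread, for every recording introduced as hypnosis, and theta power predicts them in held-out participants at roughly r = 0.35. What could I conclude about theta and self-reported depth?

Pooling assumes that conventional and placebo trials are comparable once both are introduced as hypnosis. If white noise or a muscle story were less convincing, those trials might attract lower ratings while also leaving different EEG, and theta could predict ratings merely by identifying the recording. That would require a substantial difference in mean ratings between recordings. To produce r = 0.35 alone, even with theta distinguishing two equal groups perfectly, the gap would need to be about 0.7 of the overall standard deviation. Here the means and spreads are similar, so this explanation has almost nothing to work with. Equal ratings do not prove equal credibility, but any difference has not shifted the outcome being predicted. The EEG also comes from the rest period, so the sounds themselves are no longer playing.

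High and low raters may differ in other ways, most obviously drowsiness, which raises theta during eyes-closed rest and may feel like depth to a novice. Neither random order nor ICA removes that, and it could plausibly contribute to a correlation of this size. However, it would be an explanation of why theta tracks the ratings, and the association would remain real. Similarly, with only two pooled trials per person, much of the relationship may reflect stable differences between people. Cross-validation by participant prevents the model from profiting by recognising individuals, although it does not show that theta follows changes within one person.

The supported conclusion is that resting theta is a modest predictor of self-reported depth after procedures presented as hypnosis, and that the relationship carries over to held-out volunteers from this population. Pooling the conventional and placebo trials is reasonable. The correlation corresponds to about 12% of the variance, with a rough uncertainty range for r of 0.1 to 0.55. This makes theta a correlate of the reported experience, without establishing that it causes that experience or marks a state specific to hypnosis.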